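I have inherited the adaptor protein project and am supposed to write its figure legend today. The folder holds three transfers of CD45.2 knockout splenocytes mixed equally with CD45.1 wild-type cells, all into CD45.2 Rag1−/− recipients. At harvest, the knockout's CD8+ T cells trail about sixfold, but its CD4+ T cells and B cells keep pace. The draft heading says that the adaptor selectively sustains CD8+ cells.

I can't support that heading yet. Even wild-type CD45.2 CD8+ cells can trail CD45.1 competitors two- to tenfold in these hosts, reproducibly and with the other lineages level. I need a repeat with wild-type CD45.2 littermates tested alongside the knockouts, matching competitors, hosts, sex, dose and timing. For each mouse, I'll divide the final CD8+ CD45.2/CD45.1 ratio by its starting value and take log2. The knockout mean minus the littermate mean will estimate the gene's contribution. Until then, my legend must say that genotype and congenic background are confounded.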